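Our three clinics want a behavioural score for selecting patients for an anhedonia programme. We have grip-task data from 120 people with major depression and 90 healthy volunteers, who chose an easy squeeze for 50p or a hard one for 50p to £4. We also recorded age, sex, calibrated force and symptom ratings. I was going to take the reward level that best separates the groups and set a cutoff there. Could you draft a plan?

Before choosing a reward level, count the people who chose hard on every trial, and compare the groups with and without them. They can be about three times as prevalent among patients. Patients then appear more willing at low reward, while a high-reward deficit in the rest disappears from view. Your cutoff could land at the wrong reward and point in the wrong direction.

With an always-hard fraction p and a hard-choice rate f among the others, the group averages p + (1 − p)f. A mixed model is no guarantee, because bell-shaped random effects may miss a separate cluster at the ceiling.

Write down these steps in advance:

1. Plot each participant's hard-choice proportion by reward, giving always-hard and always-easy responders separate flags.
2. Report their frequencies by group, with Fisher's exact test. Published findings are mixed, and if your rates are low and similar, little should change.
3. Fit a mixed logistic regression with group, reward, their interaction, age, sex, clinic, and participant intercepts and slopes. Repeat it without flagged participants, stating which fit is primary.
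4. From each fit, give group contrasts and confidence intervals at every reward and for £4 minus 50p.
5. Compare flagged and unflagged people on symptoms and calibrated force, adjusting for diagnosis.
6. Test whether anhedonia tracks fewer high-reward hard choices in both samples.

Exclusion depends on the outcome, so it lowers the mean more in whichever group loses more always-hard people. Should the fits conflict, report both how often each group is inflexible and how the flexible members differ.

Only then choose a cutoff, and validate it in new patients, recruiting enough to withstand losing a quarter. Do not treat an always-hard score as proof of healthy motivation. Its cause is unknown, and it could reflect an undemanding squeeze or a simplified decision rule.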